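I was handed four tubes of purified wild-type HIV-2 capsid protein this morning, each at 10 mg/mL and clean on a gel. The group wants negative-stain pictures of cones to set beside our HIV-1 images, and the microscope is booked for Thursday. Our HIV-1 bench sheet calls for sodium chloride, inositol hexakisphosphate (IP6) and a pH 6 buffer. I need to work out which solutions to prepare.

My instinct is to reuse that sheet, but the anion matters for this protein. I should expect no assembly in NaCl, even at 3 M with IP6, so adding salt or waiting would probably just waste my tubes. In 1 M potassium glutamate, the mixture should cloud within minutes.

The pH must change too. The acidity that gives us HIV-1 cones would give me mostly small spheres, so I will use pH 7.0 for cones and tubes.

I will mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, all at pH 7.0, with 1 µL of water. The 52 µL of protein goes in last. After an hour at 37 °C, I will stain unpelleted sample with 2% uranyl acetate. If cones are scarce, I will raise the protein from 200 toward 500 µM.

Other labs' results are mixed, so I will run one NaCl tube alongside and image both. Cloudiness alone could be aggregate.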